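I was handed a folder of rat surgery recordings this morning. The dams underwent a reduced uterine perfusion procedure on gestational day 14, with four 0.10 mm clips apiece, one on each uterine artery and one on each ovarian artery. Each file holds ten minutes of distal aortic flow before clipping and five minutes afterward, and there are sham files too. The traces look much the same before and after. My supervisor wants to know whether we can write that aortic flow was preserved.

My first thought is to ask where the clips sat. In the conventional operation, a 0.20–0.23 mm clip goes on the aorta and immediately removes something like 85% of its flow, far more than the 40% people associate with the model. With that operation, an unchanged trace would make me doubt the clip or the probe. If we wanted a moderate aortic restriction, I would be testing gaps around 0.43 mm.

These dams had all four clips on the uterine and ovarian arteries. Nothing narrowed the aorta, so preserved flow is what I should expect. I have no aortic gap to calibrate, and the ordinary before-and-after analysis will do.

1. I will check each file for a good probe signal and consult the surgical log to confirm that anesthesia stayed steady.

2. I will average flow over the ten baseline minutes and over the five minutes after clipping, leaving out any marked handling artifacts.

3. I will calculate 100 × (1 − mean after / mean before) for every dam, so that each is compared with her own baseline.

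4. I will treat the shams identically, plot the individual values, and estimate the difference between groups with a confidence interval.

5. If that interval excludes a substantial fall, I will write that distal aortic flow was preserved during the first five minutes, giving the estimate and the clip locations.

I will keep the sentence to the vessel we recorded. Steady aortic flow does not mean the four clips failed, and it does not tell me how much blood reached the placentas. Blood pressure and fetal survival need their own records, particularly because fetal loss can remain high with this version of the surgery. For the question I was asked, the existing files are sufficient, and I can start on them today.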